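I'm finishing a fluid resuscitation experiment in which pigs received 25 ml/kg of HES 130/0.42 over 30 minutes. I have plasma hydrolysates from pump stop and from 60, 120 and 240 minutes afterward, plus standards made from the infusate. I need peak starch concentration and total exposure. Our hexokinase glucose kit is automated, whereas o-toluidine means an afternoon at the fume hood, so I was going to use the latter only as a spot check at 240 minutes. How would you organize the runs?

Run o-toluidine on every hydrolysate and standard, and report those concentrations, especially at pump stop. Hexokinase misses hydroxyethylated glucose, and the proportion of those units does most of its rising while the pump is running. Your first sample therefore already differs from your calibrator. Expect o-toluidine, which measures total glucose, to be about 15–30% higher right through to 240 minutes. That range is too thinly supported to use as a correction. Verify assay agreement with blank plasma spiked on ice and processed at once, and never rescale using the pump-stop sample.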